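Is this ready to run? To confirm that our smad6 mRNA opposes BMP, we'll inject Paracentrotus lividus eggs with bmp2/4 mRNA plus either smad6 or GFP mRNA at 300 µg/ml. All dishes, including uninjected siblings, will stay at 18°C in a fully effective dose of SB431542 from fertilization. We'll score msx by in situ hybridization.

You're attributing everything an inhibitor removes to a single pathway. That goes wrong if it also hits a related pathway that is active and feeds the readout. In ordinary embryos, Smad6 above about 220 µg/ml suppresses responses to Nodal, and because Nodal induces BMP2/4, losing msx could reflect a block at either level.

Your embryos, though, have no Nodal signalling to lose. SB431542 shuts down its receptor in every dish, and your BMP comes from injected message. A difference between the injected groups therefore can't arise through Nodal.

Go ahead as written. Expect broad ectodermal msx with bmp2/4 plus GFP, and read its loss with smad6 as inhibition of the BMP response.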